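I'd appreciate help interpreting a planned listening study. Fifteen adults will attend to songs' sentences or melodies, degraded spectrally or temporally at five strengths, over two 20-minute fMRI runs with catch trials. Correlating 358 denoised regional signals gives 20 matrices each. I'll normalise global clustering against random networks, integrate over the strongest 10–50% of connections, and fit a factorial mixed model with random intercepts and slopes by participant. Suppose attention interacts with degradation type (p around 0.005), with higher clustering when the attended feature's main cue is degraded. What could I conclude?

I'll start with what the interaction means. Sentences depend mainly on temporal detail and melodies on spectral detail, so clustering is higher when the degradation removes what the listener needs. Because both kinds of degradation occur under both instructions, acoustics alone wouldn't readily produce that reversal.

Could one person among fifteen be driving it? Everyone supplies every condition, and participant slopes, provided they include the interaction, make the test reflect how consistently people show the effect. One extreme listener would increase the slope variance along with the mean, making a p value near 0.005 hard to produce alone. With suitable small-sample degrees of freedom, I'd expect the effect to survive leaving out each person, although its size will be imprecise.

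I also wonder about having at most two minutes of data per matrix. Those correlations will be noisy, but the interaction pools five strengths, giving up to ten minutes per combination per person. With equal durations, that noise should mostly blur differences. Proportional thresholds hold edge counts constant, and normalisation accounts for chance clustering. They don't remove every influence of motion or overall correlation strength, but those would have to follow the same crossed pattern after denoising. That is easy to check, and nothing here suggests it dominates.

I'd conclude that the effect of acoustic degradation on whole-brain functional network organisation depends on what listeners attend to, with more locally clustered connectivity when the task-relevant cue is degraded. I'd report the spectral versus temporal contrast within each task, with intervals, to show the reversal. The result is consistent with greater network segregation under more demanding listening, though it doesn't by itself show that the change helps performance or distinguish cue-specific processing from general effort.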